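Desalting is meant to make peptides fit for mass spectrometry. With peptides purified from the immune system's HLA molecules, however, the routine method can reduce the number identified. It loses some, and probably obscures others by carrying along polymers and detergents that suppress their signal. A different cleanup can do better.

In sequencing library preparation, an enzyme mix must open hairpin adapters after they have been joined to DNA. It cuts poorly in the finished joining mixture, probably because of an unidentified leftover, and works well after purification. In both examples, one step hands the next a liquid that handicaps it.

Apply this idea to the following exercise.

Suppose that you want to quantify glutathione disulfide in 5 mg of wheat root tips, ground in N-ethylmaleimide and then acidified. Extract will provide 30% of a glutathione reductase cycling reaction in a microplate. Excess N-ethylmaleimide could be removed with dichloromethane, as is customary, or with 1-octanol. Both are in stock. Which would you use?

The solution lies in judging each cleanup by what it passes on, since residues can weaken the reaction that follows. The extraction corresponds to desalting, and the reductase to the cutting enzyme. In the blood assay, dichloromethane halves the rate, probably because it dissolves in the aqueous layer. Suspect the same for roots, where low concentrations might then go undetected. Unlike the sequencing case, this should need no extra purification, only a change of solvent.

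Choose octanol, which leaves about 95% of the rate in the blood method. Chloroform and ethyl acetate are worse than either option. Perform three five-volume extractions, removing the upper layer each time, and neutralize without evaporation. Treat standards likewise. Because roots may contribute inhibitors of their own, check that added disulfide is fully recovered from root extract.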